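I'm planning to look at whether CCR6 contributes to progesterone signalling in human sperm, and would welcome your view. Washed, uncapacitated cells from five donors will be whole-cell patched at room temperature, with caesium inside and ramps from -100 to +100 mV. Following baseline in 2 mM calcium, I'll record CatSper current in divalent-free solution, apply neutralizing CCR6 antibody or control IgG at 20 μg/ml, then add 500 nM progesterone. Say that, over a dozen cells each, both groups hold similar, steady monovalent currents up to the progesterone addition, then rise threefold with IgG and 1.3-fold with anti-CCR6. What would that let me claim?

My first thought is whether the antibody could simply block CatSper, since a blocked channel would also respond poorly to progesterone. To turn a threefold rise into a 1.3-fold rise, it would have to remove more than half the current. But I get to watch monovalent current with antibody present before progesterone arrives, and it stays steady and matches the IgG group. That argues strongly against ordinary channel block, and against rundown too. Similar starting currents also mean that the fold changes have comparable denominators.

Next I follow the progesterone from the bath to the cell. Could the antibody soak it up? At 20 μg/ml, IgG is about 130 nM, or 270 nM in binding sites. Even if every site implausibly captured progesterone, about 230 nM would remain, still well above the concentration needed for half-maximal CatSper activation. Losses to tubing should be shared by both groups.

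From there, progesterone acts through the lipid hydrolase ABHD2 to relieve inhibition of CatSper, and caesium flow gives me the final number. The antibody appears to interrupt that stimulation while sparing basal conduction. I can't tell from the current whether it does so by stopping CCR6 signalling or by disturbing neighbouring proteins once bound, which limits the mechanistic detail but leaves the effect intact.

I would claim that neutralizing CCR6 antibody strongly reduces progesterone potentiation of CatSper, cutting the increase from 200% to 30%, or by about 85%, without detectably altering basal current. That supports a contribution of CCR6 to progesterone signalling in uncapacitated human sperm under these recording conditions. I would stop short of saying that CCR6 binds progesterone or is absolutely required for the response.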